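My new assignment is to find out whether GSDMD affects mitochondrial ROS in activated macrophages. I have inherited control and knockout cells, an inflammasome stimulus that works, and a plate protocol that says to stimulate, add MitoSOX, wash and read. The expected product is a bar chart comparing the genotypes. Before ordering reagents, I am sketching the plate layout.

What will be left in each well when I read it? Many control cells will have burst, whereas most knockouts should remain. Two equal bars could mean a few bright cells on one side and many dim cells on the other. Gating on viable cells would not help, because I would exclude the very cells with open pores.

So I should double the layout, running both genotypes, resting and stimulated, with and without 5 mM glycine. It keeps cells from bursting while GSDMD pores go on working. I will add it an hour ahead and keep it in everything, including the wash and reading buffer.

Support for this is narrow, so I must verify protection myself. I will save supernatant before staining and calculate lactate dehydrogenase release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Protected controls should fall to about the knockout level. Failing that, I will ease the stimulus.

Each blank-subtracted reading gets divided by its matching resting value. If controls rise above knockouts only with glycine, lysis was probably concealing a GSDMD contribution.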